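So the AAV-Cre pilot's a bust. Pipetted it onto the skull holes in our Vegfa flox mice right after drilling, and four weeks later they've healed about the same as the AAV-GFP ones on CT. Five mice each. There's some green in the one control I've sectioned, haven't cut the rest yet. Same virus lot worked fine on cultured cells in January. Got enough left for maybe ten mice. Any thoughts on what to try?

Most likely too few of the relevant cells lost Vegfa in time. Liquid pipetted onto a bleeding hole washes away, and conventional AAV takes a week or more to express well, so the early VEGF response may have finished before deletion. Success in culture doesn't establish delivery in bone, and I wouldn't spend the remaining virus on a straight repeat.

Cut the other skulls first. Use anti-GFP staining with an uninjected control, since bone autofluoresces, and see whether the signal is in Osterix-positive cells or just overlying scar. Try PCR for the recombined allele in the Cre samples, remembering that a band shows some deletion but not how much. Also look at the individual CT values. If controls barely healed, you need a smaller hole, around 1 mm, and if everything closed, an earlier scan. Five per group will only reveal a large effect.

CT could also hide a local effect if the virus missed the dural surface, where most new bone tends to form around small parietal holes. On central H&E sections with at least 0.5 mm of flanking bone, trace new bone separately at the outer surface, leading edge and dural surface, and compare groups at the sites GFP shows you reached.

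Then use four Ai9 or Ai14 reporter mice to test delivery. In two, inject about 5 microliters under the periosteum two to three weeks before drilling. In the other two, apply the same dose at surgery in fibrin gel or a small collagen sponge. Around 10^10 to 10^11 vector genomes per site is a reasonable start. Collect a week after drilling and count labeled cells in the periosteum, rim and dura. I'd bet on pretreatment, since it addresses both washout and timing, though it may miss the dura. Record the injection position relative to the sutures so you drill the same spot, and retest the virus on cells first if it has been repeatedly thawed.

If most osteogenic cells in a compartment label, make new bone there your primary outcome, confirm Vegfa loss in a few floxed mice with what's left, then order enough for about ten per group. If labeling is sparse, switch to Ad-Cre, which expresses within days but needs a matched control for inflammation, or an inducible Cre line. Only with good deletion and normal bone formation at the same site would I suspect that other cells, such as macrophages, supply enough VEGF.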